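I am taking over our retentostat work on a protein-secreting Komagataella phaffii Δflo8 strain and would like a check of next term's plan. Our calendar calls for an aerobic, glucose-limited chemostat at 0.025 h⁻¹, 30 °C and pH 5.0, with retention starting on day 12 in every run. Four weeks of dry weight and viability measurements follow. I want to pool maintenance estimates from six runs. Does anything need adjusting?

Maintenance measured in a retentostat depends, for this strain, on how long the culture first spent in the chemostat. At your dilution rate, extending that stay from 12 days to 18 brings nearly twice the requirement, along with poorer viability and biomass yield. Trouble therefore arises when cultures are left waiting after steady state, or when runs with different waits are compared.

Your calendar already starts retention on day 12 every time. That gives each culture the same 7.2 volume changes, and under your conditions it is a timing after which viability stays high for four weeks. You have no reason to shorten it or add a comparison of hold times.

Confirm steady state as you normally do, and switch on the scheduled day. Multiply dry weight by viable fraction at each sampling point, then fit maintenance from viable biomass accumulation for each reactor. Report the mean and spread of the six estimates together with the culture conditions. Keep the calendar as it is and pool the runs as planned.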